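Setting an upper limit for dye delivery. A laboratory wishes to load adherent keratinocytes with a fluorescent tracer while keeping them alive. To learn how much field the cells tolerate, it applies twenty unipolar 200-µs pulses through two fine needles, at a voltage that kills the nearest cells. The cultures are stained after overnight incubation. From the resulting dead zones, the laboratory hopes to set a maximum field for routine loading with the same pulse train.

A limit taken from these images may kill the cells it should protect. Overnight, dead cells can lift off and survivors can move inward, shifting the boundary into a region that received a stronger field. Because field scales approximately as 1/r, a one-fifth loss of radius raises the estimate by about a quarter. In addition, lethal trains of pulses lasting roughly 100 µs or more can insulate a fine cathode with gas, making the calculated field unreliable at either electrode.

The experiment should be repeated in well-buffered medium with a 1.2-mm cathode centered 2.2 mm from a 0.5-mm anode. Propidium is added at 2–4 hours, and the radius is measured from the anode center, perpendicular to the electrode axis. The lethal threshold equals the applied voltage multiplied by the simulated field per volt at that point. Loading fields should stay below it.

Agreement between laboratories is incomplete. Readers should confirm that their strongest train leaves no bubbles, and stain separate wells over 24 hours to find the largest lesion after resealing.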